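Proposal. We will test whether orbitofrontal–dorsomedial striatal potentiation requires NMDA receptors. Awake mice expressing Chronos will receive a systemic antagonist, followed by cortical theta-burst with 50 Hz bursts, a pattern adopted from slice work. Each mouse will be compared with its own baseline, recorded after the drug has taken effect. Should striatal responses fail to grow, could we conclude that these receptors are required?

Review. Many readers will worry that the drug itself shifts the response, but taking the baseline under the drug allows for that. My concern is that you propose to block an effect known only from other conditions. Procedures sometimes stop working when moved into a living animal, and against an effect that never occurs, every inhibitor looks successful. If theta-burst is ineffective in your mice, you will credit the antagonist with a flat trace that saline would also have given.

In this projection, awake mice can show essentially no change after theta-burst or 5 Hz, although minutes of 60 Hz produce marked depression. Support for this is narrow, and theta-burst does potentiate other pathways in other labs. The disagreement is unexplained, so assume neither outcome.

Please add a drug-free pilot comparing theta-burst with time-matched test pulses alone, recording for 30 minutes before and after. Confirm that the light evokes spikes, and include a group given five minutes of 60 Hz, which should show that the response is modifiable. Proceed to antagonist versus vehicle only if theta-burst raises responses above the controls, counting each mouse as one observation.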